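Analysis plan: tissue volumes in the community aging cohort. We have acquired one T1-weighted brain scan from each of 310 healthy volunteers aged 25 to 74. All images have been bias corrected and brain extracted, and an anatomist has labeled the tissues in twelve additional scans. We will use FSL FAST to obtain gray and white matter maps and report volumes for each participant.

A segmentation carries the imprint of the priors that started it. MNI priors can push FAST toward excess white matter and too little gray even when they only initialize it. Because participants share this error, averaging their maps would pass some of it into cohort priors.

We will therefore run the first segmentation in native space with no priors and inspect it for recurring mistakes. Within each ten-year age band, scans will be scaled to a common gray matter intensity, rigidly aligned to MNI, and averaged. Coarse-to-fine nonlinear registration and averaging will continue until the root mean square change between templates plateaus. The final transforms will carry the partial volume maps into the template, where each tissue will be averaged.

Everyone will then be resegmented with their band's registered priors (`-A`, transform in `-a`), retained through final classification (`-P`).

Since support for this approach comes mainly from younger adults, we will compare it with prior-free and MNI-seeded runs on the labeled scans, reporting Dice overlap and signed volume error per tissue. We anticipate better gray matter agreement, while white matter may not improve over prior-free runs.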